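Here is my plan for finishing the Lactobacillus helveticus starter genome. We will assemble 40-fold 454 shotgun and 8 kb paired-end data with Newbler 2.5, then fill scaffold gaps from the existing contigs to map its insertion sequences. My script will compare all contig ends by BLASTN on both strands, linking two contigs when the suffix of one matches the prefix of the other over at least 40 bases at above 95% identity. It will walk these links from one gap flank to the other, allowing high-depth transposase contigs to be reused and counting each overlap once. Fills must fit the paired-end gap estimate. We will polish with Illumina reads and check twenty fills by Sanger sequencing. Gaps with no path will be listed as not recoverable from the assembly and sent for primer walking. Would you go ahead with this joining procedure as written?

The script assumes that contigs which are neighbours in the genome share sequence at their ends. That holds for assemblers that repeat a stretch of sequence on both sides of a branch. Your BLASTN results will show directly how much these contigs share. But where true neighbours do overlap, must the match run to the very end of both?

A transposase contig is built from reads from many insertion sites. They agree within the element and diverge outside it, so if the consensus runs past the boundary, its tip may carry the flank of just one site. At every other site, the alignment would be excellent inside the element and then stop short of the contig's end. Your rule would reject those real joins, and changing its length or identity threshold would not address the cause. The Sanger checks examine only completed fills, so you could send many recoverable gaps for primer walking without noticing.

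I would change the rule before running it. Accept correctly oriented local matches above 95% identity even when the repeat contig has an unaligned tip. Trim that tip, keep the unique flank's sequence and count the overlap once. Check whether the trimmed tips match flanks elsewhere, and keep requiring each fill to fit its gap estimate.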